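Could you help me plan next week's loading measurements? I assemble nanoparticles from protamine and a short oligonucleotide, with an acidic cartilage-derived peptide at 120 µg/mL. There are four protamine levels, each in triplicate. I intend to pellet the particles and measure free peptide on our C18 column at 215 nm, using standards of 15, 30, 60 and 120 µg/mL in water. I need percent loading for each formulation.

A quick run against those standards could understate your loading and distort the differences between formulations. With little or no protamine present, some acidic peptide can miss its own run and turn up in the next. Your standards would suffer most, while your supernatants would vary with their residual protamine. A stronger organic wash is no guarantee against this.

1. Spin twice for two hours at about 21,000 g and 4 °C, moving the supernatant to a new tube between spins. Adding protamine before separation could alter binding.
2. Make your four standards in independent duplicates.
3. Give every standard and supernatant an extra 75 µg/mL protamine by pipetting 10 µL of 1.5 mg/mL stock into 190 µL. Make sure nothing precipitates or coelutes.
4. Inject your 120 µg/mL standard both spiked and unspiked, each followed by protamine alone. Proceed if the spiked one leaves negligible peptide behind. Otherwise try more protamine, since this dose has only qualitative support from one system.
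5. Bracket the samples with standards, fit using pre-spike concentrations, and report 100 × (1 − free concentration/120).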